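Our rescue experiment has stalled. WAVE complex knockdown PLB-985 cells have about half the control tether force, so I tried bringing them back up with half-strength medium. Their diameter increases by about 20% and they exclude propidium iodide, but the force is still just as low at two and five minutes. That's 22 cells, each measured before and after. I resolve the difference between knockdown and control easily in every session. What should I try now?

I'd try a stronger dilution, with control cells treated alongside. Most likely the knockdowns are unfolding spare membrane at nearly constant tension, which can happen even when resting tension is low. A 20% increase in diameter takes only about 44% more area, and neutrophil-like cells can store more than that in folds. Your paired measurements and reliable baseline difference argue against a detection problem, so more cells at this dose are unlikely to help. I'd expect the controls to stay flat at half strength too, but this varies with cells and conditions, so check it in yours.

Compare 50%, 35% and 25% strength medium in both lines, keeping divalent ions and serum or BSA constant. Hold a tether through a gentle exchange if you can, or start pulling within 30 seconds. Keep the propidium iodide in, and record diameter and blebbing. A handful of cells per condition should separate the main possibilities:

- If force rises only at stronger dilutions, spare membrane was buffering it. Use the mildest dose that holds the control value long enough for your readout. The window may be narrow, since doubling tether force takes roughly four times the apparent tension.

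- If controls respond but knockdowns stay low or bleb, suspect weak membrane attachment to the cortex. Tether force reflects both attachment and bilayer tension, and swelling can weaken one while raising the other. Compare tethers from blebs and intact cortex in each line. A smaller gap in the knockdowns would support this, and I'd then try ezrin T567D to strengthen attachment.

- If force rises but falls again before two minutes, you've been missing a transient. Stepwise dilution may prolong it, but swelling will probably suit only a fast readout.

If no tolerable dilution works, try confining the cells under agarose, starting around 1% to 2%. That gives a sustained mechanical load, although you lose access for tether pulling. Re-expressing an RNAi-resistant version of the depleted subunit is the better choice if your aim is to show that the knockdown is specific.

For now, don't count this as evidence against tension causing your phenotype, because you haven't restored the force. Do score the phenotype at half strength anyway. Swelling may rescue it through cell shape, membrane curvature or osmotic side effects, so credit a rescue to tension only if you also measure a rise in force.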